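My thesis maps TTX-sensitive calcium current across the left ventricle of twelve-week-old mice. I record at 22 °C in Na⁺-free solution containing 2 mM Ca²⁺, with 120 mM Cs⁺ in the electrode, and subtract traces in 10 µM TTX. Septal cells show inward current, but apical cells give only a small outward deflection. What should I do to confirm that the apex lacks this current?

The natural move is to patch more apical cells, but they would all share the same bias. Electrode Cs⁺ flows out through Na⁺ channels, appears in the TTX-sensitive trace, and can completely conceal apical Ca²⁺ influx. It reduces your septal values too.

Rerecord both regions with impermeant N-methyl-D-glucamine (NMDG⁺) inside. Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl and slightly hypo-osmotic to the bath. Keep both solutions free of Cs⁺, K⁺ and Na⁺, with NMDG as the main bath cation.

Starting from −100 mV, cover −90 to −25 mV in 5 mV steps, subtract the TTX records, and compare whole curves in pA/pF. Screen each cell for outward current, which suggests unfinished dialysis or drift. A genuine signal is lost with a −50 mV holding potential yet tolerates 100 µM Ni²⁺ and 1 µM verapamil.

Expect an inward apical current smaller than the septal one, although the evidence is slim and your recordings must decide. That difference alone would not establish different channel composition.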